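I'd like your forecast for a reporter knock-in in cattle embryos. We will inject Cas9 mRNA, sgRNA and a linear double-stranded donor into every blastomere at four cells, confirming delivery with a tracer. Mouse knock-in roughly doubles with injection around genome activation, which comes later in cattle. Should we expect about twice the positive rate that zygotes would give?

Missed blastomeres are the obvious concern, but your tracer takes care of that. My hesitation is over aligning two species by a single landmark. An event that coincides with a good window need not create it, and whatever does create it may occur at another time in another animal. Genome activation is your landmark, so the doubling you expect could prove to be a loss.

Waiting backfires in cynomolgus monkeys, which also activate their genomes later than mice. Their zygotes perform best, with a steep drop at two cells and a further drop at four. This is unexplained and rests on limited evidence, so I can't give you a cattle figure.

Take the monkey default, zygote injection, as your baseline. Run the 4-cell group alongside it, and keep that timing only if it produces more positive blastocysts per injected embryo. For an extra gain, try curbing rival end joining with CasRx mRNA (100 ng/µl) and three or four guides against bovine POLQ (50 ng/µl each), checked against control guides.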